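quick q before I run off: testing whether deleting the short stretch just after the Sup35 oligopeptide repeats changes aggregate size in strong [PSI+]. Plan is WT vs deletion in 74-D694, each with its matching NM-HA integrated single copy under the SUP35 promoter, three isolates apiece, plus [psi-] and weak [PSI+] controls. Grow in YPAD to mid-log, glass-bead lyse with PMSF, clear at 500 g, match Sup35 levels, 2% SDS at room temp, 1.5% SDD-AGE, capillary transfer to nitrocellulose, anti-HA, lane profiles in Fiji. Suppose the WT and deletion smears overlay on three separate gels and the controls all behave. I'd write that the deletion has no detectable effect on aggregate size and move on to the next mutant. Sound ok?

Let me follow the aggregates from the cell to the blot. They start in cells making both full-length Sup35 and NM-HA, so can we assume the fragment merely labels them? It seems safe, since one copy, the native promoter and a matching deletion remove the familiar problems of overexpression and supplying wild-type sequence. Yet none of those makes it inert. It still enters the polymers, carrying no C-terminal domain, and could change how they grow or break.

That is as far as argument goes. What experimental results with this reporter suggest is that matching NM can abolish the slight enlargement this deletion otherwise causes in strong [PSI+]. This is known for just one background, but it makes your overlay a likely false negative that more gels would only repeat.

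I would not write the null yet. Compare three isolates each of WT and deletion lacking NM-HA, with equal Sup35 loaded and anti-Sup35 detection, and let those smears decide.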